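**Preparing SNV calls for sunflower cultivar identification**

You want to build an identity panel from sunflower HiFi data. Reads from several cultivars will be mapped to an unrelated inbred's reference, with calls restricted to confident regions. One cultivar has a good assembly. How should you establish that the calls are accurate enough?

**Risk:** In plants that differ substantially from their reference, reads from sequence with no one-to-one equivalent can produce false calls within confident regions. Masking does not screen reads by origin, so check for this in your sunflower data.

**Aligner:** Begin with minimap2. Winnowmap2 does as well in humans but can score lower in plants against minimap2-derived truth. Their order in sunflower is unknown, so include both below.

**Check:**

1. Run dipcall on the assembled cultivar to obtain truth, retaining one-to-one regions.
2. Generate simulated HiFi reads from that assembly at roughly 10-fold and 30-fold depth.
3. Copy into a second set every read with over 50% of its bases originating in those regions. Expect this set's recall to fall short of the usual diploid level.
4. Map each set to the full genome, call variants, and measure precision on one chromosome with vcfeval.

**Action:** If precision is high in both sets, continue with panel design. If it is low in both, investigate the truth set, dosage errors and indel artifacts. If only filtering rescues it, experiment with a nearer reference or narrower mask, and repeat the benchmark before selecting sites.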